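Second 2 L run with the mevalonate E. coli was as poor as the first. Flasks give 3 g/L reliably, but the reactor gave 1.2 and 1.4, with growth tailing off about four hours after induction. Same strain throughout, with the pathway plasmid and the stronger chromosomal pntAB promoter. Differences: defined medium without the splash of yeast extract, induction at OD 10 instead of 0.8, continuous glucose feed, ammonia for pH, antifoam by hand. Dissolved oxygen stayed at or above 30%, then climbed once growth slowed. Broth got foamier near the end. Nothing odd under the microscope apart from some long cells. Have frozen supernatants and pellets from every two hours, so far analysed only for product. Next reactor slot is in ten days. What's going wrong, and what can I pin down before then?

My best bet is plasmid loss or pathway stress, exposed by the extra generations and leaner medium. Long cells fit stress, while rising oxygen indicates falling metabolism. Next come glucose overfeeding with acetate accumulation, then phosphate, magnesium or trace metal depletion.

Assay supernatants for glucose, acetate, phosphate, magnesium and ammonium, and pellets for plasmid copy number by qPCR. Acetate rising before the slowdown implicates feeding, whereas accumulation afterwards suggests a consequence. Supernatant protein will show whether foaming reflects lysis.

Meanwhile, compare flasks with and without yeast extract, at full and quarter inducer. Test late supernatant with fresh cells and individual supplements to identify deficiencies.

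If nothing is decisive, use a fresh transformant under selection, less inducer, 2 g/L yeast extract and extra magnesium and trace metals, keeping glucose below 1 g/L.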